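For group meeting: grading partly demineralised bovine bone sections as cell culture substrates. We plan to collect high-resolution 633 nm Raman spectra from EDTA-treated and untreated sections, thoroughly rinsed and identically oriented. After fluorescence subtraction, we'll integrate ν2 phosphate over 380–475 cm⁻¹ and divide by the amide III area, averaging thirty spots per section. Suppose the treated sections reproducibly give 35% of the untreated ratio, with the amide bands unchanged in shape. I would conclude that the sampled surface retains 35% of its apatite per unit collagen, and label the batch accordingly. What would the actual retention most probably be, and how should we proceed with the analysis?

The inference requires the ratio to fall to zero when the apatite is gone. Matched orientation limits polarisation effects, thorough rinsing makes residual EDTA unlikely, and unchanged amide shapes argue against a badly altered denominator. Thirty spots improve precision, but cannot remove an offset in the numerator.

Such an offset is plausible because collagen has weak, broad skeletal deformation bands at low wavenumbers, and a window as wide as 380 to 475 cm⁻¹ can collect them alongside phosphate. They are true Raman scattering, so fluorescence subtraction will not reliably remove them. Divided by amide III, they give a roughly constant floor that persists in completely demineralised bone.

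If that floor is a fraction f of the untreated ratio, retention is (0.35 − f)/(1 − f). For illustration, a floor of 0.20 gives about 19%, while a floor of 0.35 gives zero. The chemistry helps to choose between these possibilities. EDTA demineralises compact bone along an advancing front, so a partly treated section tends to have a stripped collagen surface over a mineralised core. Any real phosphate signal could also come from beneath the layer that cells will touch.

Surface retention is therefore very probably below 35% and could well be near zero, although the ratio alone cannot fix a number. Before labelling the batch, measure the floor on a fully demineralised section with identical acquisition and processing. Then fit the treated spectra as mixtures of that reference and untreated bone, including the much stronger ν1 phosphate band near 960 cm⁻¹. If nothing remains there beyond the neighbouring collagen bands, label the surface as having no detectable apatite.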